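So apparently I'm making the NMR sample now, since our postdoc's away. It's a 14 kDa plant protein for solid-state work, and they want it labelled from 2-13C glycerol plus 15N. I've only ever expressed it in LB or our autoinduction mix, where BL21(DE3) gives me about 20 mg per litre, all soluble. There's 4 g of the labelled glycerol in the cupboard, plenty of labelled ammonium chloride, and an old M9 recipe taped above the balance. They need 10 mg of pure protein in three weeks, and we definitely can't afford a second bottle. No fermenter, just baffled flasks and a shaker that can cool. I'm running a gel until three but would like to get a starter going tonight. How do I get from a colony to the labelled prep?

Use tonight's starter for an unlabelled rehearsal, then grow one labelled litre with 2 g of glycerol, keeping half the bottle in reserve. M9 may give around half your usual yield or less, so you could need both halves.

1. Tonight, put a fresh colony into 5 mL LB with antibiotic at 37 °C.
2. Make M9 containing, per litre, 6.8 g anhydrous Na2HPO4, 3 g KH2PO4 and 0.5 g NaCl. After autoclaving, add sterile ammonium chloride (1 g), glycerol (2 g), MgSO4 (2 mM), CaCl2 (0.1 mM), thiamine (10 mg), trace metals and antibiotic. Omit any glucose in the old recipe and avoid autoinduction mix, since both dilute the label.
3. Tomorrow, dilute the starter 1:100 into 25 mL M9 and grow overnight to adapt the cells.
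4. Pellet them and inoculate 1 L, split between two 2 L baffled flasks. Grow at 37 °C, expecting doubling times of 1.5 to 2 hours.
5. At an OD600 of 0.6 to 0.8, cool to 20 °C, add 0.5 mM IPTG and harvest after about 16 hours.
6. Check solubility, purify as usual and measure the yield.
7. In week two, repeat with both isotopes, taking the M9 starter medium from your labelled litre. Check incorporation by intact mass, remembering that this glycerol deliberately labels only some carbons.

If the rehearsal gives 10 mg or more, one litre will do. At 5 to 10 mg, plan a second labelled litre and pool them. Below 5 mg, rehearse a medium swap: grow 2 L in LB to an OD600 of 0.7, wash in M9 salts, resuspend in 500 mL M9 with 2 g glycerol and induce after an hour or two. This often improves yield per gram, with some unlabelled carryover.

Ask the spectroscopist today whether they want 13C bicarbonate added, since it commonly accompanies 2-13C glycerol and may need ordering, and get their final buffer recipe too.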